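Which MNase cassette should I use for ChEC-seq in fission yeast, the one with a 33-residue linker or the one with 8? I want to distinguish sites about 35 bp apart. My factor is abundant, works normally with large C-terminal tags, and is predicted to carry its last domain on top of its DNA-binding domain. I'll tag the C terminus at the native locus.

**Best answer:** Most people would worry about the tag crippling the protein, but yours tolerates bulky additions at that end.

I'd look instead at where the tether starts. A tool on a leash works around its attachment point, and if that point is held away from the target, much of the leash is spent getting there. Shortening it can end contact altogether.

Your last domain may hold MNase off the DNA in this way, so the short version could make occupied sites look empty. In fission yeast that is only a suspicion, but budding yeast Rap1 has a similar predicted layout and gives no detectable cleavage with 8 residues, probably for lack of reach.

Take the 33, triple FLAG included. Shortening isn't a dependable way to tighten cuts, and even Abf1 and Reb1, which tolerate it, gain no sharpness. Check on a gel that calcium makes your fusion smear genomic DNA ahead of free nuclear MNase. Then average the signal around strong, isolated motifs, all oriented alike, and use that single-site profile with individual motif mutations to separate your neighbours. If you still want the 8, run it beside the 33.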